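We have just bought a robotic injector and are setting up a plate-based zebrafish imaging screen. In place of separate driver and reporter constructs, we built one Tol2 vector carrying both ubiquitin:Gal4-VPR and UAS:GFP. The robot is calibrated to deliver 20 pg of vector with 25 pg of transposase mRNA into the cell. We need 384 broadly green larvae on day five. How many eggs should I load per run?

Rebuild the vector before scaling up. Using a robot and a single construct still gives you sustained, ubiquitous Gal4-VPR, and around this dose you should expect almost no larvae by day five. The few left would probably be weak expressers, so loading thousands of eggs will not fill your plates with useful fish.

Swap in QF-VPR and replace UAS with QUAS. It activates similarly and is much better tolerated. The difference points to Gal4's DNA-binding domain, although the mechanism is unknown, so a gentler activator such as KalTA4 may not help.

Your vector's threshold needs measuring, as QF-VPR is also toxic in excess. Program 1, 3, 7.5 and 15 pg, all with transposase, for roughly 100 eggs each across three clutches. Add transposase alone and a frameshifted driver with transposase to separate protein toxicity from injection damage. Track deaths, deformities and brightness through day five.

Then load 384 divided by the fraction that end up healthy and broadly green, plus a margin. If that fraction were 0.4, you would need 960 and might load 1,150.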